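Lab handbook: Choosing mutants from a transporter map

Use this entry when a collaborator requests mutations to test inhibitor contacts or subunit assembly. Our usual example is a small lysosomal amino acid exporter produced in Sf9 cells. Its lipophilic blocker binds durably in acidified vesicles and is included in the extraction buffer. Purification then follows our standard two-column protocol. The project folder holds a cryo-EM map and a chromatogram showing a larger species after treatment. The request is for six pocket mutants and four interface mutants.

Notice that our standard column buffers contain no blocker. Durable binding in acidified vesicles does not ensure that any drug reaches the grid, so this map may show an empty site in a different conformation. Complete these steps before ordering primers.

1. **Load the purified protein.** Use 100 µM blocker, in molar excess, for two hours on ice as a starting condition. This matters most, because a drug absent after early dosing can still bind now, without a gradient. Tight binding may persist through one drug-free sizing run and concentration.

2. **Leave weak ligands in.** Add them last, at 1–10 mM for an hour on ice before freezing, because further cleanup would remove them.

3. **Run extractions with and without blocker.** Comparing their sizing profiles shows whether early drug changes the particle, which is a separate matter from filling the site.

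4. **Identify everything in the large peak.** Record color and extra gel bands, and search mass spectra against the host proteome. A captured insect complex can mimic an oligomer, even with the pocket empty, and there may be no self-interface to mutate.

5. **Consider keeping a uniform host partner.** Its mass improves alignment. If early drug recruits it, dose at both extraction and the end of purification.

6. **Image with and without the final dose.** Compare pocket density and conformation. Start early-only maps from an empty resting-state model and build ligand only into clear density, because an assumed pose yields false contacts.

7. **Validate the partner.** Colocalization and co-immunoprecipitation test whether it matters in cells, while partner-free structures reveal distortion.

Choose pocket mutants from observed ligand contacts, and interface mutants only from a verified interface. This procedure has a narrow evidence base, and reports from other labs are inconsistent. Run step 6 for each new target, and drop the final dose only when occupancy is confirmed without it.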